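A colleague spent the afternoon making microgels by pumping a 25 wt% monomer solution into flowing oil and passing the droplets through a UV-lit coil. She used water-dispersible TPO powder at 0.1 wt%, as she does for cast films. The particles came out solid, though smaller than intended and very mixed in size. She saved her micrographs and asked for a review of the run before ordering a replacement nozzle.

Change the recipe before replacing the nozzle. That powder is mostly surfactant, which lowers interfacial tension and can turn steady dripping into jetting, something films never reveal. Use the lowest loading that gels reliably, starting at 0.001 wt%: disperse 10 mg in 10 g of water, then use 10 mg of stock per gram of aqueous phase. Keep 25 wt% monomer and allow about 20 minutes under UV, extending exposure first if curing falls short. This diagnosis is an inference, so check that sizes become more even at unchanged flows.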